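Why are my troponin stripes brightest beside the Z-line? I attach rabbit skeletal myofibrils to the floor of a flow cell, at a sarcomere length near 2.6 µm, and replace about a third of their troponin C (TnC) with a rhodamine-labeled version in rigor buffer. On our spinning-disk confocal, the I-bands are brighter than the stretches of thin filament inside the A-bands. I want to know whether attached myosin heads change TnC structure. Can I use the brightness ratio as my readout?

That ratio probably reflects where your TnC went in. During partial exchange in rigor, incoming subunits tend to favor sites outside overlap, which for TnC means the I-band. Easier access away from the crowded lattice is the likely, though unproven, reason. The pattern is set before imaging, so a spinning disk sees it too. Other labs have had mixed results, so measure it in your myofibrils.

Place the overlap boundary at half the exchange sarcomere length minus the thin-filament length, about 0.2 µm from the M-line. Measure your point spread function (PSF) with beads. Fit total intensity with separate densities, ρ, inside and outside overlap, starting with 10% nonspecific binding, and compare that with a uniform model blurred identically.

For structure, you need calibrated polarization optics. Collect all four parallel and perpendicular excitation and emission combinations to obtain the orientation parameter P2, which is normalized for brightness. Fit regional values using observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ means convolution. As a control, relaxed myofibrils should give flat P2 despite their stripes.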